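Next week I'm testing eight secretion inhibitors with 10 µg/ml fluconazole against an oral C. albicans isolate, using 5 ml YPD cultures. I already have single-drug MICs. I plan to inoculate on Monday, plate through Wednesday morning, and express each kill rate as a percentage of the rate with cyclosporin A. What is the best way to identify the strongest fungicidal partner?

Keep every tube going until Thursday morning and rank on that 72 h viable count. Two inhibitors can look identical on Tuesday, yet one culture may be growing again by Thursday while the other yields no colonies. Cyclosporin A itself can allow such recovery, so your percentages would describe only the initial decline. This has not been established across isolates, and Thursday's plates will show whether it applies to yours.

Begin at around 10⁵ CFU/ml, with replicates, an untreated tube and each drug alone. Plate washed cells on drug-free agar at inoculation and every 24 h afterwards. Always include 100 µl undiluted, and cover a broad range of dilutions on the last two days.

Subtract Thursday's log₁₀ CFU/ml from Monday's. The largest difference wins, and three or more meets the usual fungicidal definition. Note Tuesday's kill separately, and flag any climb from the minimum that exceeds replicate noise. Inhibitors ending below 10 CFU/ml are tied regardless of which got there first, so retest those at lower doses. If the order is still shifting, extend the run.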